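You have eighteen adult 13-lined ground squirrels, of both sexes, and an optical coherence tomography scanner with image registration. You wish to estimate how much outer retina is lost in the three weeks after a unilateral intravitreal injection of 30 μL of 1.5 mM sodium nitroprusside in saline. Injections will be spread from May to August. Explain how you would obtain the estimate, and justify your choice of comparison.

Model answer: Treating one of a pair of organs invites using its partner as the control. However, a control must show what would have happened without treatment, and an organ in a treated animal may not. To the extent that it suffers too, the effect is underestimated.

With equal starting thicknesses, a fractional loss t in the treated eye and c in its partner gives an apparent thinning of 1 − (1 − t)/(1 − c). Severe but equal losses therefore read as zero. Subtracting the partner's change from baseline also discards real damage.

One could not deduce that c exceeds zero, but it is an unexplained observation, from a small body of evidence, that this dose can injure the saline-injected opposite eye in this species. I would therefore compare between animals.

I would randomize eleven squirrels to nitroprusside in one eye and saline in the other, since some may not respond, and seven to saline in both, balancing age, sex and month. All eyes would have volume scans at baseline and on days 1, 3, 7, 14 and 21, with thinning assessed from day 14, once distortion has subsided. Each eye's loss, over several registered locations, is 1 − follow-up/baseline thickness. Taking the animal as the unit, I would subtract mean control loss from mean loss in drug eyes, then do likewise for fellow eyes, reporting how many of each show lesions on masked grading.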